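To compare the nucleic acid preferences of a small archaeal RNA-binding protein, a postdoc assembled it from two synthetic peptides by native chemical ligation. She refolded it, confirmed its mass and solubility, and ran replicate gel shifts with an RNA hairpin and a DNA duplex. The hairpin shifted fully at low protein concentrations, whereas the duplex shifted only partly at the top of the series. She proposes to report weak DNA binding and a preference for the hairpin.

Her interpretation is sound. A weak DNA shift can mislead when an RNA-binding protein has been expressed in bacteria, since RNA from the host can remain with it even after harsh purification and compete with the probe. That situation calls for comparing RNase-treated and mock-treated material. Her protein, however, was built from synthetic peptides and has never been inside a cell. There is no host RNA to clear, and adding RNase would only introduce another potential DNA binder and endanger her hairpin.

She should finish the analysis in the usual way. She can measure free probe in each lane relative to the lane without protein, calculate the fraction bound as one minus that ratio, and plot it against protein concentration for each replicate. The hairpin result already shows that refolding produced active material. Because the DNA curve does not reach saturation, she should avoid quoting a precise dissociation constant for it.

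The report can go ahead, with the claim limited to these two probes under her in vitro conditions.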